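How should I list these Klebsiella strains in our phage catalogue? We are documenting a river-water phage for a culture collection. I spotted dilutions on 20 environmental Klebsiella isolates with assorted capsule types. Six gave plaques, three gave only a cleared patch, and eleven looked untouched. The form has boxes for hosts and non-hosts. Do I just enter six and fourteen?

Test those fourteen for phage multiplication in broth before listing any as non-hosts. A blank lawn can conceal a host, and a cleared patch settles nothing either way. Turbidity is no shortcut, since phages can multiply in a normally growing culture.

Dilute each overnight culture 1:100 into 6 ml LB with about 10^4 PFU/ml of phage. Shake triplicates at 37°C for three days, transferring 1:100 daily. Filter samples taken before each transfer and at the end, then **titre them on one of your six plaque-forming hosts**. Include known-host, phage-only and bacteria-only controls.

Two transfers reduce the input to roughly 1 PFU/ml, below the 200 PFU/ml detectable in a 5 µl spot. Persistent titres well above carryover, with clean controls, therefore show replication. If phage disappears but thrives on the known host, write "no infection detected". Repeat late or lone positives from the original stock to check for mutants.

This advice comes from Acinetobacter baumannii and is less certain for Klebsiella, so list agar and broth results separately and see whether they differ.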